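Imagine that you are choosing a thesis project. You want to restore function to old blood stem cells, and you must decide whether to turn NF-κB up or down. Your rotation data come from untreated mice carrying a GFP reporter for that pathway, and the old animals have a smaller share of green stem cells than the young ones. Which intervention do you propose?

Turning it up could worsen an existing excess. Green cells can become scarcer as signaling climbs, perhaps because faint activity escapes detection and strongly activated old cells stop being stem cells. Both explanations remain unproven, and come from one reporter line. So let the cells' own molecules choose your project: measure phospho-p65, Il6 mRNA, IL-6R and TLR4 in fresh samples. If those rise with age, propose turning it down. Interpret the green counts only after checking that old cells light up when stimulated, and whether green cells replate worse than dark ones, especially with age.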